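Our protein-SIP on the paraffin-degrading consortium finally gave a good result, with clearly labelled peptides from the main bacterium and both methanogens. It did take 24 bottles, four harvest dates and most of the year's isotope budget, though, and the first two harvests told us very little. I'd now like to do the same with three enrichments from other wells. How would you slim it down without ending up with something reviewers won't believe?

I'd use three labelled and three unlabelled bottles per enrichment, with one main harvest. That makes 18 bottles, only nine of them labelled. Keep the triplicates, since reviewers will miss those more than the time course.

Harvest when methane reaches the fraction of theoretical yield that gave your first clear labelling, because these cultures will run at different speeds. Time the labelled bottles by their own methane, since cultures on fully 13C-labelled long-chain alkanes sometimes run weeks behind their controls. Freeze a subsample from each bottle somewhat earlier, and analyse it only if you need to distinguish primary degraders from cross-feeders. Without that, claim carbon assimilation but not the order of uptake.

Include one substrate-free methane control per enrichment, and get a metagenome for each so that peptides are assigned correctly. Check a subsample from one labelled bottle before harvesting the rest, so they can run longer if labelling is weak.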